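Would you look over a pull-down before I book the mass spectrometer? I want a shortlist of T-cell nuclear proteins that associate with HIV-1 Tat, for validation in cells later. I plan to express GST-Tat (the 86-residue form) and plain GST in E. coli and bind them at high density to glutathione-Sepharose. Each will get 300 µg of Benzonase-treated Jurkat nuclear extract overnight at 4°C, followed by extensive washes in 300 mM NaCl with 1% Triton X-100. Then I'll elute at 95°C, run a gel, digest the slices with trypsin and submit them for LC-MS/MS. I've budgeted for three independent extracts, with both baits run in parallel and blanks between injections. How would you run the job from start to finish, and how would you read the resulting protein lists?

The spectrometer will report peptides from anything that stayed on the beads, so I would consider both what could be missing and what could appear without a specific interaction.

Bacterial Tat might be inactive, particularly if its cysteines oxidise. However, Tat is largely disordered and folds onto its partners, and bacterial GST-Tat can bind cyclin T1/CDK9 from nuclear extract. With bait in large excess, nearly all of it would have to be inactive to lose that signal. Partners needing modifications such as acetylation may be missed, which is acceptable for a shortlist.

Conversely, Tat's basic patch can retain nucleic acids and acidic proteins that GST does not. Even without specific partners, you would see some reproducible Tat-only hits. Benzonase and 300 mM salt substantially reduce this, though some ribosomal, nucleolar and splicing proteins will remain. That affects how you rank candidates, but is unlikely to bury strong partners.

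I would go ahead with your design. Treat the bait preparations with nuclease too, wash them in high salt, and check for full-length fusion and comparable loading. Keep reductant present and avoid EDTA during binding, since the cyclin T1 interaction uses zinc. Blot a pilot for cyclin T1 or CDK9, then run your three paired extracts. Cut matching slices across whole lanes, keeping the bait bands separate, and inject each control before its Tat sample, with your blanks. Search human, E. coli and bait sequences together at 1% false discovery rate.

Shortlist proteins with at least two unique peptides and consistent intensity enrichment over GST across the extracts. Expect dozens to a few hundred, with cyclin T1 and CDK9 as positive controls. Group them by complex and give lower priority to common bead contaminants and abundant RNA-binding proteins. Describe them as candidates that associate with Tat in vitro, directly or indirectly, and include a basic-region mutant in the cellular validation.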